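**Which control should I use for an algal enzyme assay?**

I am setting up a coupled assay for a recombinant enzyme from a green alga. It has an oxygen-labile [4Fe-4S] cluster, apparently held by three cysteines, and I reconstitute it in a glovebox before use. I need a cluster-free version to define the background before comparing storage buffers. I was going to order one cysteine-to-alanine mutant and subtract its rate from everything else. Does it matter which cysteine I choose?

**Best answer:** Replace all three cysteines, and validate that triple variant as your background control. A protein lacking only one can come out of reconstitution with nearly wild-type absorbance and roughly two-thirds of the activity. The excess iron and sulfide probably fill a site that would hold its cluster poorly in cells or air. Subtracting that rate would throw away most of your real signal.

Here is how to validate the control.

1. Make the three singles, the three doubles and the triple. Check folding, for example by circular dichroism, especially for those with multiple changes.
2. Purify them alongside wild type with equal air exposure, and take spectra immediately. Divide each mutant's A410/A280 by the wild-type ratio to estimate relative occupancy. Do not skip this, because it is where a single mutant's spectral defect shows best.
3. Reconstitute every protein the same way, desalt, and scan again at equal concentrations. Compare with the first spectra. Include the triple, which tells you how much absorbance is nonspecific.
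4. Assay equal amounts of protein and plot the rates on one axis. Use enough replicates to detect a 30% drop, and load more mutant only if a pilot gives little signal.
5. Vary enzyme amount and reaction time to find the linear range, since a coupled assay can squeeze real differences together.
6. If there is another cysteine near the site, mutate it alone and with the adjacent ligand. A steep further loss suggests that it can substitute.
7. Confirm the cluster type with iron and sulfide analysis and EPR.

You are looking for a decline from singles through doubles to a folded, essentially inactive triple. This tolerance is documented in only a few proteins, so your singles may prove inactive, but measure that before relying on it. Any activity they keep in vitro does not establish that they work in the alga.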